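In Pacific coastal seawater, extending the copper click reaction that attaches dye to newly made viruses from 30 minutes to six hours gives brighter particles and lower background. The usual 30 minutes can leave them indistinguishable from noise in a flow sorter, so you can miss viruses that are present. After six hours, their DNA can still be amplified and sequenced.

The extra time itself is the likely cause, although removing oxygen from the reaction may also contribute. Why background falls is unknown.

This recipe works on conventional and spectral sorters, though its amounts and times aren't known to be optimal.

1. Incubate seawater for five days with 10 µM homopropargylglycine (HPG), a methionine analog that tags new proteins. Match its natural temperature and light cycle, and include a no-HPG control.
2. Concentrate and wash particles with 0.02 µm-filtered phosphate-buffered saline on 100 kDa filters.
3. Bubble buffers and reagents with argon to remove oxygen. Add fresh reagents to give 250 µL containing 0.5 mM CuSO₄, 2.5 mM of the copper ligand THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide dye.
4. React in a closed tube for six hours at room temperature in the dark.
5. Wash out the reagents and stain nucleic acids with SYBR Gold.
6. Sort on AF647 against side scatter, setting the threshold with a no-HPG control clicked for the same time. If viruses resolve poorly, try 0.2 µm filtration, which also removes most cells and many giant viruses. Confirm both stains by microscopy.
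7. Lyse the particles and copy their DNA by multiple displacement amplification for sequencing. Check damage separately if you need intact genomes.

Thirty minutes is right when it already separates your targets from the control. In Mediterranean coastal water, it suffices to detect active cells and sort viruses, and six hours brings no clear sequencing gain.

Whether six hours helps with other waters, sediment, gut samples or dyes isn't established, so check before routinely spending the extra time. Split both HPG and no-HPG concentrates between 30 minutes and six hours, keeping reagents, argon, washes and instrument settings identical. Compare positive counts and separation from each matched control.

If neither time separates the viruses, check HPG uptake in cells, reagent freshness and dye washout. If both work similarly, or the short reaction does better, keep 30 minutes. If six hours does better, confirm that a small sort yields viral sequences, then use six hours.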